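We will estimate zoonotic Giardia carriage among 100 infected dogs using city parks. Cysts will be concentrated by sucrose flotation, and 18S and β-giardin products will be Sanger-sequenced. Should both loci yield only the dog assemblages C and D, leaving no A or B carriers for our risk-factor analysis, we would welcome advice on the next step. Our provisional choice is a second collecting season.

**Review**

The fallback extends the search without changing how it is conducted. Observations made through the same filter will keep agreeing about whatever that filter removes. Deep-sea clam surveys can find only small individuals at station after station, possibly because the large ones live deeper than the equipment digs.

Your equipment is two primer sets, each probably amplifying some assemblages in preference to others. Another season could therefore narrow the confidence interval around an underestimate, with true carriers entered as non-carriers.

Specifically, 18S and β-giardin both often miss B, and concordant C or D sequences do not exclude it, however clean. Return to the extracts before collecting more. Better still, budget now for glutamate dehydrogenase on all 100. Its yield is low, so assemblage-specific PCRs are a reasonable addition, checked on known DNA mixtures. Treat disagreement between loci as probable mixed infection, and keep dogs out of the non-carrier group, as undetermined, until assays able to reveal both A and B have succeeded.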